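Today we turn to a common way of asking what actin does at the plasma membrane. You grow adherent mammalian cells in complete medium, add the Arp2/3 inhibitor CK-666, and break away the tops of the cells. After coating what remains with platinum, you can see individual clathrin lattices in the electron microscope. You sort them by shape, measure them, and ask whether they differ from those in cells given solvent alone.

That comparison assumes the drug removed the branched actin. In 2–10% serum, much of it is still there, so Arp2/3 looks less important than it is. Serum might inactivate the compound, or it might stimulate the complex. We do not know which.

So take the serum down to 0.1% for about 18 hours, and keep it there while you give 200 micromolar CK-666 for 4 hours. Have you now changed two things? Yes, and starvation on its own produces somewhat more and larger flat lattices. That is why your solvent control goes through identical starvation, while another dish stays in full serum.

The evidence for this regimen is qualitative, but your own pictures let you check it. In every group, ask what fraction of lattices touch a branched network. Don't count unbranched filaments, and don't rely on a retracted cell edge. You should find networks in the controls and find most treated lattices free of them. Until you do, seeing no change in curvature cannot tell you that Arp2/3 is dispensable.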